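A maker of filtration membranes would naturally assume that keeping a new membrane wet protects it. Yet a fresh coating of charged layers and molybdenum disulfide sheets can peel off in water, probably because it has not made close contact with its support. Brief, mild drying before immersion helps it stay on.

The wider point is that a step intended to look after a surface can strip it. Surviving preparation does not show that a layer will survive the next liquid.

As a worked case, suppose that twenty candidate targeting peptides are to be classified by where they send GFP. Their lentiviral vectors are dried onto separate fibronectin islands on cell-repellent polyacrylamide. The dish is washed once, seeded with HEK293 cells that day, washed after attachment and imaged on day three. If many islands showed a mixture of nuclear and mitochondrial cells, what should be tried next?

Notice that a recent deposit meets moving liquid twice before anyone examines it. A weak bond can fail at either encounter, and the freed material may settle elsewhere. The printed vector corresponds to the coating, and the washes to its immersion. Vector or newly attached cells may cross to other islands, although this mechanism is untested. A peptide with one destination would then appear to have two, and extra washing could worsen matters.

The membrane's remedy does not carry over, since this print is already dry. What is known for these arrays is that either wash can increase cross-contamination, while undisturbed vector mostly remains in place. Next, therefore, seed without washing, at about 40% confluence. Rest the dish for 30 minutes at room temperature and move it smoothly to the incubator, keeping its medium. Include vector-free islands, which should show fewer fluorescent cells than those on a washed dish from the same print run.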